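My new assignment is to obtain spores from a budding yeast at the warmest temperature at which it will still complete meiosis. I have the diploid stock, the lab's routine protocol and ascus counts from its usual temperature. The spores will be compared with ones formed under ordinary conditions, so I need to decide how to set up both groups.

Whatever limit I find will partly reflect my culture method. Shaken acetate can nearly fail at a temperature where most cells would sporulate on agar, so a barren flask shouldn't send me straight to cooler conditions or a heat pulse. I'll resuspend YPD overnights in water, spread them on acetate sporulation plates and incubate for ten days at each target temperature, plating the controls as well. Agar doesn't rescue every strain, and the evidence covers few backgrounds. I'll therefore pilot liquid alongside and choose by the fraction of cells forming four-spored asci.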